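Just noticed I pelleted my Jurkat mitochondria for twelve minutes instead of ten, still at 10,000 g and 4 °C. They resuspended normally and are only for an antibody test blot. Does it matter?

No, it doesn't matter. Mitochondria are routinely pelleted for 10 to 15 minutes at 10,000 g and 4 °C, so twelve is well within the normal range, and yours resuspended fine.

Note the actual time and go ahead with the blot.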